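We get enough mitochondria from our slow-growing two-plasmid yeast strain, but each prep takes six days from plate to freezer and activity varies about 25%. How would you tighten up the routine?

Six days is reasonable for a slow strain, and 25% variation between mitochondrial preps is fairly ordinary. I'd keep the method and standardise the culture, which is where you can most easily save time and reduce scatter.

Make a batch of single-use frozen starters from one verified clone grown under selection for both plasmids. Inoculating a preculture directly from these should save the two or three days on plates. Measure the doubling time once in your actual medium, then calculate the inoculum so that the main culture reaches an OD600 of about 1 to 1.5 on the morning of the prep. Keep the medium, temperature and number of generations fixed, and fill flasks to no more than a fifth of their volume. Selective medium is safest for retaining plasmids, but rich medium for the last three or four generations is a good trade if retention holds up on replica plates. The exception is a strain living on overlapping halves of an essential gene, where cells that rebuild the gene can spread overnight. In that case, select for both markers right up to harvest and blot each prep for full-length protein. Lactate or glycerol gives well-developed mitochondria, while galactose is better if the strain respires poorly, or glucose if it needs that to grow.

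In the prep itself, spheroplasting is usually the most variable step. Use a fixed dose of Zymolyase 20T, about 3 mg per gram of wet cells for 30 to 45 minutes at 30°C, and stop by checking lysis in water. Keep the Dounce and stroke count the same, around 15 strokes, and stay cold from then on. Snap-freeze single-use aliquots at about 10 mg/ml in sucrose buffer and store them at minus 80°C.

Before changing much, assay one prep three times to see how much of the 25% comes from the assay. Then keep a large reference batch to run in every experiment, and compare against wild type prepared in parallel. Log the doubling time too, since a suddenly faster culture may have picked up a suppressor or recombined its plasmids.

As yield is adequate, the biggest saving may be doing one double-sized prep half as often, while keeping three independent preps for key results.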